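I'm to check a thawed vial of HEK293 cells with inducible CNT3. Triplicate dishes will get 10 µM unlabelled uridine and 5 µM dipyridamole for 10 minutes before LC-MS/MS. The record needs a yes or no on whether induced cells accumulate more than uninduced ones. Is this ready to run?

I'm measuring contents while obstructing an exit, and altered removal can masquerade as altered supply. The recycling marker LC3, for instance, can fall under an effective autophagy stimulant because it's destroyed faster.

Here dipyridamole nearly quadruples the control signal, possibly by trapping uridine, while only doubling the induced one. That halves the ratio, which would matter if I needed a wide fold change. I'd then use 50 nM nitrobenzylthioinosine for uridine, choosing separately for other substrates.

But I only need to know which group is higher. Both get the inhibitor, and working induced cells still read about nine times their controls. Raised controls can't reverse that answer, so I'll run the plan as written, with dipyridamole.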